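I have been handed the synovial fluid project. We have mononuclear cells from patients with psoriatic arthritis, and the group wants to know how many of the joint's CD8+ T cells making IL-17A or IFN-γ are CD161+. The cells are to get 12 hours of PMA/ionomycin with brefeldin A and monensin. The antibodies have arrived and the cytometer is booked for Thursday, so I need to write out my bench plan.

Above all, I must put anti-CD161 in the cytokine cocktail, after permeabilization. Habit would put it in the surface mix, but this stimulation removes much of the surface CD161, apparently by drawing it inside. I would be calling responders negative because the antibody could not reach its target. Opening the cells recovers at least some signal.

I will reserve unstimulated cells from every patient and process them identically. Viability dye goes on first, followed by surface CD3 and CD8. Next I fix and permeabilize with a Foxp3/transcription factor buffer set and block Fc receptors. I will use clone DX12, which has worked after these buffers, since any substitute would need validating. It goes in with anti-IL-17A and anti-IFN-γ in permeabilization buffer for 30 minutes at 4°C. Then I wash twice in that buffer and acquire.

My gates will come from permeabilized fluorescence-minus-one controls, and I will inspect an internal CD161-negative population for nonspecific binding. For each cytokine, I divide the CD161+ producing CD8+ cells by all producing CD8+ cells, labeling the answer combined surface and intracellular CD161.

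The evidence is thin, and I don't know how large the bias is in joint fluid. For a few patients, I will split both stimulated and unstimulated cells and stain CD161 either before fixation or after permeabilization. Retention for each order is the stimulated CD161+ frequency divided by the unstimulated frequency, and the later stain should bring it nearer one. If it stays low, I will examine cell death and shorten the stimulation. Unstimulated cells should look similar either way. A fall after permeabilization would suggest epitope damage, and a rise would suggest background or an existing internal pool.

I cannot tell internalized protein from new protein trapped by the inhibitors. If the group wants CD161 status before activation, I must sort first. Nor will I let CD161 stand in for measuring IL-17A.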